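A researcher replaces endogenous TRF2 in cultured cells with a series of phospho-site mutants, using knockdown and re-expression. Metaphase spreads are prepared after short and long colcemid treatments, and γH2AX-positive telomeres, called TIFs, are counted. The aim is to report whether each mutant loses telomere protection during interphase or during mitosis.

**1. Can the spreads alone show when the damage arose?**

They cannot assign an early excess. Foci at 2 h are usually considered inherited because mitotic deprotection needs about four hours of arrest. A single change in TRF2 can apparently shorten this interval. Taking 24 h minus 2 h as the mitotic share then undercounts it, possibly by the entire early excess. Every allele therefore needs a direct interphase measurement.

**2. What should be collected and calculated?**

Prepare control, knockdown plus vector, wild-type rescue and mutant rescue lines. For each, score 45 untreated interphase nuclei, 15 metaphases after 2 h of 100 ng/mL colcemid, and 30 metaphases after 24 h, in each of three biological replicates.

Verify that knockdown increases interphase TIFs and wild-type rescue reverses this. Within each assay and replicate, calculate:

excess = mean mutant TIFs − mean wild-type rescue TIFs

Do not subtract nuclear counts from spread counts, because detection and sister-telomere resolution differ. Use the control line to define the normal arrest response, since overexpressed wild-type TRF2 suppresses TIFs even at 24 h and a mutant might simply allow the normal response.

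**3. How are the excesses interpreted, and how firmly?**

An interphase excess means that some or all early foci may have been carried into mitosis. A 2 h excess with none in interphase indicates accelerated mitotic deprotection. An excess restricted to 24 h means prolonged arrest is still required, so the customary subtraction remains reasonable.

Compare alanine and aspartate at each site. Opposing effects support regulation by phosphorylation, while similar defects may only show that neither replacement is tolerated.

Evidence for acceleration is narrow, resting on ectopic Ser62 mutants in fixed human fibroblasts, so test each allele in the cells at hand. Unstaged nuclei could also hide a short late-G2 defect. Where that matters, score G2 cells and include briefer arrests.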